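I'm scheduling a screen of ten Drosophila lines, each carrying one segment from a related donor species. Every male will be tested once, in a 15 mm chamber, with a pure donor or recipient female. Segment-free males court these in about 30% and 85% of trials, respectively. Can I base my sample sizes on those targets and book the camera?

**Best answer.** People will worry about males learning from earlier encounters, but yours are used only once.

Pure donor females do raise the question of a saturated response, which can stay fixed while the activity behind it falls. Reporter screens for bacterial secretion inhibitors miss modest compounds, probably because only a strong block moves the reporter. Likewise, when males never court donor females, a segment can weaken aversion without producing any courtship.

That requires rejection to be at its maximum. Your males already court donor females nearly a third of the time, so weaker aversion can register. Keep both pure species and split each line evenly between them. Calculate numbers for the smallest change in the within-line difference that interests you, allowing for ten tests, and book the camera.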